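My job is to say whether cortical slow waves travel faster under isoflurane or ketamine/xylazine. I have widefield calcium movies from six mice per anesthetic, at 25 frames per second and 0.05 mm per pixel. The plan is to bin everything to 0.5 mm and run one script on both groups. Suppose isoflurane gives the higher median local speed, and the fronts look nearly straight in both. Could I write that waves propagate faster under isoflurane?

Not yet. I would only know the order at 0.5 mm. In this preparation, widening the spacing can lift isoflurane speeds above ketamine/xylazine speeds, even with one grid and script for both. Straight fronts are no comfort, because coarsening can itself leave fewer, more planar waves. The evidence comes from limited data in one mouse line at 25 Hz, but checking my movies costs only reanalysis.

First, I'll return to the unbinned files and downsample by every factor from 1 to 10, covering 0.05 to 0.5 mm.

Second, I'll redo detection on each version. That means detrending, filtering at 0.1–5 Hz, z-scoring, and clustering upward Hilbert-phase crossings of −π/2 into waves, with clustering parameters scaled to the grid.

Third, I'll convert arrival times T into speeds with v = 1/√((∂T/∂x)² + (∂T/∂y)²), watching for nearly simultaneous arrivals, where it blows up. Planarity will be the alignment of optical-flow vectors.

Fourth, I'll plot speed, planarity, wave count and interwave interval against spacing for each anesthetic. Whether the speed curves cross is what matters most. I'll repeat this with local minima as the detector, since that choice can shift the groups unequally.

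Fifth, if the gap varies, I'll process simulated plane waves of known speed at 25 Hz with each group's noise. Coarse pixels might inflate speed by cancelling differently oriented gradients, or timing noise might depress it on fine grids, so 0.05 mm isn't automatically right. If the simulations drift as my data do, I'll suspect noise and start with a spacing that returns the known speed. If they don't, real fine structure is more likely.

If isoflurane leads throughout, I'll write that it gives higher local speeds from 0.05 to 0.5 mm, with finer scales untested. If the curves cross, I'll show both and write that the ranking depends on scale.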